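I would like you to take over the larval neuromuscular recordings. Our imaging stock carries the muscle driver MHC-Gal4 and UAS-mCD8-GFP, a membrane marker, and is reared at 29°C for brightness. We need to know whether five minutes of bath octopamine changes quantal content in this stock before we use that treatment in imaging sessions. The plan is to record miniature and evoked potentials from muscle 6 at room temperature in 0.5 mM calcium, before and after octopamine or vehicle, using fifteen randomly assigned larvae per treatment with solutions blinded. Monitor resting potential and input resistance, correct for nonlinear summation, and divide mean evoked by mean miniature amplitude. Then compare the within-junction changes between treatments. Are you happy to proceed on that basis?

If the ratio of evoked to miniature amplitude moves after octopamine, would I believe that release had changed? I can think of a few ways to get that result with the terminal doing nothing new.

Octopamine could act on the muscle, altering its resistance or its sensitivity to glutamate. That would change the evoked potential, but it should scale the miniatures similarly, and the ratio largely cancels it. The cancellation weakens as responses grow or the driving force shifts, which is why the summation correction and resting potential matter. Both are already included, and 0.5 mM calcium helps keep responses moderate.

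Rundown or the disturbance of changing the bath could also produce a difference between before and after. The vehicle larvae go through the same interval and handling, though, and the test compares changes between treatments. With random assignment and blinded solutions, I cannot see a convincing route for either to masquerade as a drug effect.

The stock deserves more thought. I know that Gal4 drives more strongly at 29°C, and that warm rearing can alter junction growth. A heavy load of membrane GFP might affect the muscle too, so these junctions could differ from wild type in baseline release or in their response. That would matter if I were making a claim about normal flies. The question, however, is what happens in these very animals, reared as they will be for imaging. A driver-only or cooler-reared group would answer something else.

Could an unhealthy muscle hide small miniatures in the noise, so that a resistance change alters which ones I count? It is possible, but miniatures in muscle 6 are normally well resolved, and I will have the traces and input resistance from both periods. Nothing stated suggests trouble there.

Fifteen larvae per treatment, each junction serving as its own baseline, should reveal a moderate effect, although a null would not exclude a tiny one. I am fairly sure this experiment answers the practical question, and I am happy to take it over and proceed as written.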